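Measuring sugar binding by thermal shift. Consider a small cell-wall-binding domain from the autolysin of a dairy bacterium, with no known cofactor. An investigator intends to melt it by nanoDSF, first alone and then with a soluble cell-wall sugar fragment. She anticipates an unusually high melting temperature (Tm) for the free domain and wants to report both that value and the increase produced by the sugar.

Measure Chelex-treated and untreated samples in parallel. Chelation lowers the high Tm of a fungal wall-binding domain, and a single stock cannot show whether this one behaves likewise. Start by mixing protein, buffer and sugar individually with buffer-equilibrated resin at 50 mg/mL for an hour. Remove it, match pH and concentration, and run triplicates with and without sugar. A decrease exceeding scatter points to metal removal when 1 mM EDTA imitates it in untreated protein and one equivalent of zinc reverses it. Once those controls pass, adopt the treated baseline and measure the treated sugar's effect against it.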